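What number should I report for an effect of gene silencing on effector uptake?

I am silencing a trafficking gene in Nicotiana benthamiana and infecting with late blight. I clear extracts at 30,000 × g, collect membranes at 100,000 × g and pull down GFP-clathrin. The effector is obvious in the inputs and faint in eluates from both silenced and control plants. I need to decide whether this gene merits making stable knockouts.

Hold off on that decision, because you may be comparing the leftovers. Clathrin-associated effector is recovered chiefly from the 30,000 × g pellet you discard, probably because plant early endosomes retain clathrin. With control eluates already near background, you could miss a real reduction. Strong inputs are no reassurance, as that effector may sit in unrelated vesicles.

Repeat with matched tissue weights and comparable infection. After removing debris, keep the 30,000 × g pellet, resuspend it and apply it to anti-GFP beads, omitting detergent throughout. Carry the subsequent 100,000 × g pellet through capture too on the first run. The size of the slower pellet's advantage is unknown, and silencing might shift the distribution.

For each eluate, record total effector and R = effector signal / captured bait signal. If the slower fraction proves better, report its R(silenced) / R(control) across independent replicates. Verify that a secreted protein that stays outside cells is not captured.

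A ratio consistently below one supports making knockouts, although it measures association and does not itself prove reduced uptake.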